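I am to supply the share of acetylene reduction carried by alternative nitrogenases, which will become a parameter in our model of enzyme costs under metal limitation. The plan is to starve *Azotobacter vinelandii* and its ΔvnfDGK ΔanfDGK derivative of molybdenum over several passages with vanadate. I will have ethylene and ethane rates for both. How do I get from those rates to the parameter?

My first thought is (parent − mutant)/parent, but that assumes the deletion leaves the remaining enzyme's contribution unchanged. After long Mo starvation with vanadate, this mutant accumulates abundant NifDK, while the parent has little. It makes about as much ethylene as the parent, with the same small proportion of ethane. My formula could therefore return zero even if alternative enzymes did nearly all the parent's work. Ethane cannot rescue the calculation, since cells without Vnf or Anf make it too.

I need to assay both strains in our medium with 1 µM vanadate, with and without 1 µM Mo, alongside cell-free blanks and a ΔnifDK culture. Mo should raise mutant and parent ethylene about eightfold and leave no detectable ethane. I will also confirm the deletions by PCR, check cellular Mo by ICP-MS, and blot for NifDK, VnfK and VnfG.

The depleted mutant qualifies as a negative control only if it sits at background beside an active parent. If it is active, I will give the modellers the separate rates and blots, and tell them that this subtraction cannot supply their parameter.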